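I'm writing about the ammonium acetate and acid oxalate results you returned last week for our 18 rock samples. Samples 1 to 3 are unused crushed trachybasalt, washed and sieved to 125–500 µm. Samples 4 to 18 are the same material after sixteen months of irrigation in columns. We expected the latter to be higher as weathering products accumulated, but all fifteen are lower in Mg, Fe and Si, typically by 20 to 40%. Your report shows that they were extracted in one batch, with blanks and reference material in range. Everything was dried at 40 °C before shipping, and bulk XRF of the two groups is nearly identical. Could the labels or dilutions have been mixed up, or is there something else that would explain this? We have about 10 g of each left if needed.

The decrease is most likely real. Crushing leaves damaged, highly reactive surfaces and ultrafine particles that cling to grains even after washing. Both extractants probably dissolve some of this material, and acid oxalate also attacks magnetite and, to some extent, olivine and glass. Your unused rock therefore gives a substantial signal without containing any weathering products. Sixteen months of irrigation would dissolve or flush out the most reactive part, and that loss can outweigh any new precipitates. It is such a small share of the rock that XRF would barely change.

A mix-up is unlikely. Swapped labels would not readily produce three high and fifteen low results that match your groups exactly. A dilution error would shift all elements in an extract by the same factor, so check whether Mg, Fe and Si fall by different proportions within each sample. Drying at 40 °C should have only a small effect, and both groups received it.

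The link to crushing is an inference, so to check it, please send 5 g each of two unused and two irrigated samples. We would repeat the extractions in duplicate on 0.5 to 1 g portions, then extract the same residues again. A sharp fall in the unused rock on the second pass, bringing the groups closer, would support a limited pool of reactive material. We would also compare portions briefly sonicated in ethanol to remove fines. Please do not grind them, as that would create fresh surfaces. If the results are ambiguous, SEM should show whether adhering dust has disappeared or coatings have formed.

In the meantime, report both groups side by side and call the differences net changes in extractability, since subtracting the unused rock will not quantify weathering products. Some may still have formed, and the irrigated values are upper bounds on what these reagents recover of them. Compare any treatments against control columns irrigated for the same time. Any leachate concentrations and volumes you recorded will give a minimum for element release once inputs are subtracted. Keep that figure separate, as adding the negative changes would cancel real dissolution.

For the next experiment, consider a second baseline after flushing the columns until the initial solute pulse has subsided, and keep the outlet fines for analysis. That baseline is unproven, may take months to reach and would miss early precipitates.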